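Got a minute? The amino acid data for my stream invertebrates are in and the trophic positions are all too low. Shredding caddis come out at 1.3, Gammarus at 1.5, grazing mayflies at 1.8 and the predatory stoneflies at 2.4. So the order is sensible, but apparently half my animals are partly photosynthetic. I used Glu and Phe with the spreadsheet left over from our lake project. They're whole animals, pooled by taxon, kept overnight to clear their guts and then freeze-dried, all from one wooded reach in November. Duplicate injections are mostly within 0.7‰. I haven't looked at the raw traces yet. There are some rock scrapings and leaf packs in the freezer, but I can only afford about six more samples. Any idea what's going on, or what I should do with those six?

My bet is the spreadsheet's β value, the Glu minus Phe difference in primary producers. A lake version probably uses the algal +3.4‰, whereas tree leaves are around −8.4‰. That underestimates a wholly leaf-based consumer by about 1.5 trophic levels, and fits your shredders looking worse than your grazers.

Don't simply swap constants, though, because the caddis would rise to nearly 2.9. You probably need a β weighted by each taxon's mix of sources. About 45% leaf-derived amino acids would put the caddis at 2.

Check the traces and standards first, since coelution or poor integration that raises Phe by 2‰ costs about a quarter of a level. Reintegrate if needed. The usual 7.6‰ trophic step may also be too large, but reducing it can't plausibly rescue the caddis on its own.

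I'd spend the six on three rock scrapings and three leaf samples, each pooled from a different part of the reach. Pick out the animals but keep the leaves' microbial coating, which shredders eat too. Estimate the mix from Phe if the sources separate well, or from inexpensive bulk δ13C, then recalculate. Tuning β until the answers look right would be circular.

If the sources overlap, report ranges across plausible β values, or set the mayflies and caddis at 2 and estimate the stoneflies against each.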